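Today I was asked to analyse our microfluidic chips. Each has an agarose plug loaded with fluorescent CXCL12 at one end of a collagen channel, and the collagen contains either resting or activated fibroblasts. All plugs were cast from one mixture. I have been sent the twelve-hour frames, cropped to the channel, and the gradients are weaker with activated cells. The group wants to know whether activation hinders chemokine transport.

Each of these images is the accumulated result of protein leaving a finite plug, moving through collagen and being removed. The cells could affect how fast the plug empties, so a common casting mixture guarantees equality only at the start. A dim channel at twelve hours might have been the brighter one at hour one.

I therefore need uncropped images and earlier frames, or a rerun imaged at one, two, four and twelve hours. I'll measure a thin strip just inside the plug face that touches the collagen, using the same unsaturated settings throughout. Chips with unloaded plugs will give me backgrounds to subtract from both plug and channel.

I'll compare plug signals between conditions first, with confidence intervals that allow for repeated imaging of each chip. Only while the plugs match will I attribute differences in profile area or slope to the cell-filled collagen. If they diverge, I'll report it. A channel-to-plug ratio at twelve hours would ignore the earlier supply.

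I have no evidence yet that these plugs run down unequally. If they do, and only the last frame exists, I cannot separate supply from transport.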